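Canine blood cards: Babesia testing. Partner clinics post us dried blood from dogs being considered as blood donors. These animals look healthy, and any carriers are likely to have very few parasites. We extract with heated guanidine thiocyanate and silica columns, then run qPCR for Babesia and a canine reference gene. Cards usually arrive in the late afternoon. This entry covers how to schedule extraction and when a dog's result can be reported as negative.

Begin with one hour of lysis at 65 °C, and approve longer times only on the Babesia signal. In dried blood, overnight heating in this buffer can make scarce Plasmodium DNA undetectable while host DNA recovery improves. That evidence is limited, and the effect is not established for Babesia, so we check it locally.

1. Keep late deliveries dry until morning, so that they do not wait in hot buffer.
2. Shake for one hour, then bind, wash and elute at once, because nobody knows when loss might begin.
3. Extract a weak Babesia-positive spot and a blank with each batch. The first reveals lost parasite DNA, and the second reveals contamination.
4. Withhold negatives if that positive fails. A strong canine signal shows only that dog DNA was recovered.
5. Before changing the timing, compare it with one hour on at least three low-density spots per condition, in duplicate reactions. Assuming efficient amplification, relative recovery is about 2^(reference Ct − new Ct). Use Babesia Cts from the final diagnostic assay, since host and parasite may respond differently.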